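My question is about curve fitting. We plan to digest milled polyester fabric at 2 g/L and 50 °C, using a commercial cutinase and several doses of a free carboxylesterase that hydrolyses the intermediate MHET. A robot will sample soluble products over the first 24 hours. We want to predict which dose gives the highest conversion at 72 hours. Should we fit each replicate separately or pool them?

Either fit would project early behaviour into a period when the balance of effects may have changed. Where a supplement protects against something that builds up slowly, the opening hours can record all of its drag and hardly any of its protection. No treatment of replicates recovers a benefit that hasn't yet appeared.

Your carboxylesterase protects against MHET inhibition, and your sampling may end before that matters. The fitted curves could then underestimate the mixtures at 72 hours and wrongly recommend cutinase alone.

On dilute PET powder, a free MHET-cleaving helper can make conversion drop with dose at 24 hours, although purity improves, and an intermediate dose may take the lead only at about 48. The literature is divided, and for fabric and your enzymes I can only suspect a similar crossover. Test for it with helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, sampled at 12, 24, 36, 48 and 72 hours. Plot each replicate's summed aromatic products relative to the helper-free mean at that time. If the order of doses shifts, abandon the extrapolation and select from the measured 72-hour conversions.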